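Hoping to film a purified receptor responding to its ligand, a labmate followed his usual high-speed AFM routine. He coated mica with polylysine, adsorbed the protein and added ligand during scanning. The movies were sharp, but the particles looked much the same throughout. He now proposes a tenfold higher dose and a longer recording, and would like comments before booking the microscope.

He should change the surface before raising the dose. Polylysine can hold a receptor so that a response normally taking seconds needs minutes and extra ligand. A longer movie could therefore mostly measure the effect of the support.

He should cover freshly cleaved, uncoated mica with 1 M KCl and 10 mM Tris-HCl, pH 8.0, for 30 minutes at room temperature. After rinsing into imaging buffer, he should adsorb protein for about 30 minutes and rinse gently. He can then record a baseline and deliver the original dose while scanning at two frames per second.

Many particles will move, which is acceptable. Locating them in every frame, aligning them and averaging about ten at each time recovers detail. He should avoid imposing symmetry or picking only responders, and should check a ligand-free control and washout.

Restricted motion and ligand trapping are plausible but unproven explanations, so he should compare surfaces with buffer and delivery held constant. The weakest attachment that permits imaging is best. If the receptor detaches or needs lipids, he should use a supported bilayer.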